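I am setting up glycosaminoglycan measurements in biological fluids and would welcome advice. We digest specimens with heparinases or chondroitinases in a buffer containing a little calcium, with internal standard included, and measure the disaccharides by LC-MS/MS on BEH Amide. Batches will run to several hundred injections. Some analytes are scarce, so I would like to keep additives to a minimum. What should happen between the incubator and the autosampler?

The natural first attempt is to heat the digests, filter them and add nothing. That stops the enzymes, but calcium goes straight through the membrane. Even at around 0.1 mM buffer calcium, this column can reportedly lose resolution quickly, allowing isomers to merge and read too high. EDTA is worth including to preserve the separation, and it remains compatible with measurements at roughly 10 ng/mL in cerebrospinal fluid.

Use this sequence for unknowns, standards and blanks:

1. Estimate total calcium by multiplying the specimen's concentration by its fraction of the digest volume and adding the buffer's share. Allow for magnesium too. EDTA must exceed their sum.
2. Let digestion finish, since the enzymes use calcium. Then bring EDTA to 2.5 mM by adding digest volume × 2.5 / (stock mM − 2.5). A 200 µL digest takes 10.5 µL of 50 mM stock.
3. Give the sealed plate 10 minutes at 95 °C, followed by 5 minutes at about 3,400 × g.
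4. Transfer the supernatant to a 30 kDa regenerated cellulose plate and repeat the spin. Polyethersulfone and polypropylene versions can contaminate it with PEG-like polymers. Screen water and acetonitrile rinses beforehand for peaks 44 Da apart.
5. Dilute the filtrate twofold with acetonitrile in glass inserts.
6. Condition a new column with processed matrix pool until separation is stable. Fast gradients may take dozens of injections.
7. Keep injecting that pool throughout the batch, watching retention, peak width and isomer resolution.

Support for this comes from a single laboratory, calcium is only the presumed culprit, and the dose has not been optimized. To check the cost in sensitivity, inject matched preparations with and without EDTA on a spare column. If much signal disappears, send the EDTA window to waste or use less while retaining an excess. Formal qualification covers only cerebrospinal fluid, so plasma and urine each need their own validation.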